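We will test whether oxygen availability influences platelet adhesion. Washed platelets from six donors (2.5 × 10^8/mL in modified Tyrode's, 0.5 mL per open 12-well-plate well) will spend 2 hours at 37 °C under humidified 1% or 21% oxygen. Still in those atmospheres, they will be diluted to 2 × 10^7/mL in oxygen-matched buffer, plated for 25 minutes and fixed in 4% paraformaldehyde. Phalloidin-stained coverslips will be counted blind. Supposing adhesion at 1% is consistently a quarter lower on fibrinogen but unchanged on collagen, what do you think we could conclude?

Oxygen must first leave the suspension, and slow exchange could shorten the real hypoxic exposure. However, 0.5 mL over about 3.8 cm² is only 1.3 mm deep, giving a diffusion time constant of roughly four minutes. Near-equilibrium should take roughly 20 to 30 minutes, leaving about 90 minutes of hypoxia. Polystyrene releases some oxygen, but platelet respiration consumes it and may pull the bottom layer below 1%. Matched buffer and fixation inside the chamber then prevent reoxygenation.

The platelets themselves could be lost to the well or to aggregates before plating. A loss large enough to explain a quarter fewer cells should also lower the collagen counts, unless that surface were saturated, which is unlikely to conceal it with such dilute, brief plating. Phalloidin then reveals the platelets that stayed attached, including poorly spread ones.

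The reasonable conclusion is that low oxygen reduces washed platelet adhesion to fibrinogen by about a quarter under static conditions, with no detectable effect on collagen. Preserved collagen adhesion argues against general platelet damage. The pattern suggests reduced integrin αIIbβ3 function, which PAC-1 binding and surface receptor measurements under the same atmospheres could test.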